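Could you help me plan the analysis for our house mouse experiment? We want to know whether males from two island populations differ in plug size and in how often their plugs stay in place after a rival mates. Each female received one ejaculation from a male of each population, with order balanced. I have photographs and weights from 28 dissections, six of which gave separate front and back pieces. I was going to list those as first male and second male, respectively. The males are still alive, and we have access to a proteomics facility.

Base your size comparison on fresh single matings, and treat individual masses in those six cases as unmeasurable. In bank voles, a plug can divide cleanly even though the cervical piece contains both males' protein and the back piece is just part of the second male's. Your listing would then inflate the first male's retained material at his rival's expense, by an amount no balance can reveal. The evidence is limited, offers no correction factor, and does not tell us how often mouse plugs mix.

**Sort out the existing records.** Retain positions, piece weights and totals. Set both males' masses to missing for the six, and for any other suspect plug, and state how many you omitted from the size analysis. Still use them for retention, noting that scores from photographs are unconfirmed.

**Measure size separately.** Give every male a week or more of rest, mate him alone with an unmated female, and weigh that plug. You could substitute seminal vesicle mass, provided you first show that it predicts single-male plug mass in your mice.

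**Check origins in a new cohort.** Include intact plugs, since they may be fused.

1. Keep one male of each pair for at least 40 days on food in which half the lysine is carbon-13 labelled. His competitor gets the unlabelled equivalent.
2. After double matings, take material from each end of whole plugs and each half of separate pieces.
3. Have the facility analyse tryptic digests by mass spectrometry, choosing an abundant, single-lysine plug peptide found in all samples.
4. Convert its heavy and light peak areas, H and L, into the labelled male's share using H / [r(H + L)]. Here r is his own protein's heavy fraction, which single matings should show to be near 0.5.
5. Repeat with other plug peptides to check consistency.

These shares describe only the spots sampled. Do not scale them up by plug weight, because the mixture can change along its length.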